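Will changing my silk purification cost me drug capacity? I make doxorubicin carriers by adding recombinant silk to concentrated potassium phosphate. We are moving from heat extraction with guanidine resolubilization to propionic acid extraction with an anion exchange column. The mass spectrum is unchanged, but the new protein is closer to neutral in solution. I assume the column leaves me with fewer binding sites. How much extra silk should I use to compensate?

Make spheres from both preparations and measure their loading before adding any extra silk. The drug meets an assembled particle, whose exposed residues may differ from those of the dissolved protein. An acid stock that has never seen guanidine can be less negative in solution yet yield spheres with about double the negative zeta potential and around 70% more bound doxorubicin. Your correction could go in the wrong direction.

At matched protein concentrations, add one volume of each stock to ten of 2 M potassium phosphate, pH 8. Wash the spheres and read their zeta potential in 10 mM NaCl. Leave 1 mg overnight in 1 ml of 25 µg/ml doxorubicin, then spin. Loading is the drop in supernatant concentration times volume, divided by sphere mass. Run rhodamine B too, since a gain absent with this net-neutral dye points toward charge.

The advantage is not established across silks, so trust your assay. If the new spheres are too large or porous, precipitating the stock and redissolving it in guanidine thiocyanate should restore the familiar form. Whether their extra charge and capacity survive is unknown.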